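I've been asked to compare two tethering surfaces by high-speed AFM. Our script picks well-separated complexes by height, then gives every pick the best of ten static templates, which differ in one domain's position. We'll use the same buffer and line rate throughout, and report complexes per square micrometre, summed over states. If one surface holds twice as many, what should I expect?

Static templates give me pause, because they assume stillness, and a fit denied one source of variation will express it through another. Tethered particles move between scan lines, and matching their ragged outlines can select the wrong domain position. That would matter if my answer depended on which label each particle received.

But I'm reporting the sum. Picking happens before matching, and every pick gets exactly one label. A complex moved wrongly from the third state to the eighth subtracts one from the first bin and adds one to the other. Even if one surface allows more wobble and suffers more wrong labels, those labels can't change its total.

I expect a ratio near two, within counting error. I'll run the usual script, add up the states and divide by the scanned area.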